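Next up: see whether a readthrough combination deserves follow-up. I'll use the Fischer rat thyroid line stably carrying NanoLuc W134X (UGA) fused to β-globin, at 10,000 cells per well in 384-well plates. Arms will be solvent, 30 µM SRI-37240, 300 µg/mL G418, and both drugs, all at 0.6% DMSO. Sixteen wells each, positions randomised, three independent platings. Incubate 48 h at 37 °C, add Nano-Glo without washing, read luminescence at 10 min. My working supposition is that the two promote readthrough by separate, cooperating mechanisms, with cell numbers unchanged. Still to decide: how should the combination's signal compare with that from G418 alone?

The obvious expectation is that the combination will be well above G418 alone. Termination at codon 134 leaves an essentially inactive NanoLuc fragment, so light depends on ribosomes getting past the UGA. G418 encourages near-cognate tRNA acceptance there, and a compound helping at a separate step, such as slowing termination, would give those tRNAs more opportunities. Readthrough with G418 is usually only a small fraction of full translation, leaving plenty of room for an increase.

Could SRI-37240 also brighten wells by raising reporter expression, stability or activity? Such an effect would scale up the light from whatever full-length enzyme was made, so it bears on how much of a gain could later be credited to readthrough. It pushes in the same direction as the supposed cooperation, however, and cannot undo the predicted ranking. That would take a loss of light per readthrough event large enough to cancel the gain, and nothing here suggests one. Cell numbers are taken as unchanged, DMSO is matched, and randomisation spreads position effects across the arms.

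On the working supposition, then, the expectation holds. Solvent should be lowest, each drug should raise the signal, and the combination should be clearly highest. After subtracting solvent, its signal should exceed the sum of the two single-drug gains, though the exact fold over G418 can't be predicted. That pattern across all three platings would justify follow-up.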